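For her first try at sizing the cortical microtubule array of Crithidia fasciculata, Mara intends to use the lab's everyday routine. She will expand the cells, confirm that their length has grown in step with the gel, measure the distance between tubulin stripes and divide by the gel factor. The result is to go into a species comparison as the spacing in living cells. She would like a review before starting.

That quick division could pass off a preparation effect as a species difference. In procyclic Trypanosoma brucei after formaldehyde/acrylamide U-ExM, corset spacing near the coverslip exceeds the EM-based prediction by about a quarter, even though cell length follows the gel. For Crithidia, assume neither agreement nor that same excess. Native spacing requires an independent reference for this array.

Mara should Fourier-transform about ten flat patches, search each complete spectrum and calculate spacing as 1/frequency of the strongest periodic band. Her entry should read "expanded spacing", with the gel factor beside it.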